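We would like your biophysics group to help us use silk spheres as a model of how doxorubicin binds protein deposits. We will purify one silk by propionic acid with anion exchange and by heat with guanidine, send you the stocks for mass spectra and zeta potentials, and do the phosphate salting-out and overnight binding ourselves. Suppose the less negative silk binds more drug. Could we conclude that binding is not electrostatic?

Your argument would pair a measurement on one physical state with an outcome in another. When chains condense into a solid, some groups are hidden and others exposed, and the selection probably depends on the conformation that purification left behind. The less charged ingredient can end up as the more charged object.

We would be measuring your solutions while you measured binding to spheres, so you might reject electrostatics on a result that actually fits it. Acid-extracted silk with no guanidine treatment can be the less negative stock and nevertheless form spheres about twice as negative, binding roughly 1.7 times as much doxorubicin. Those figures are preliminary, but your supposed outcome is just what such a reversal would produce.

Please send washed spheres from both routes as well, made side by side, and we will measure them in 10 mM NaCl. Acid-route spheres can also be porous, so you need to distinguish charge from extra area. Incubate 1 mg overnight in 1 ml of 25 µg/ml doxorubicin, and do the same with net-neutral rhodamine B. If both compounds gain, surface area or hydrophobic binding could explain it. If only doxorubicin gains, and on the more negative spheres, conclude that electrostatics probably contributes.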